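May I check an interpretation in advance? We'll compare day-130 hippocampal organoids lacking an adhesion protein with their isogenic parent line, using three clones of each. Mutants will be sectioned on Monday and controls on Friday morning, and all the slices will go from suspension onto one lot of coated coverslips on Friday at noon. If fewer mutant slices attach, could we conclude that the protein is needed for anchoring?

The usual objection would be genetic background, but your isogenic clones cover that.

I'm more concerned that the groups share a test without sharing the days before it. Tissue holds on to the state that those days produce. Visceral fat from a fasted rat, for example, can ignore a hormone to which fat from a fed rat responds, although both are cultured identically.

In your design, only the mutants spend four days floating after being cut. That alone can stop mature brain organoid slices from attaching to coated glass, possibly because the cut face heals. I can only suspect it for hippocampal organoids, but it would push the result exactly the way you anticipate. You couldn't separate the gene's effect from the wait, so the conclusion wouldn't follow.

Keep both genotypes intact until Friday and cut them in alternating order, plating every slice after 1–3 hours of recovery. If that is too much for one day, run several sessions with both genotypes in each. Accept necrotic centres, which tend to drop out and leave viable rings, and score attachment at the two-day medium change. To test the delay itself, add Monday-cut controls from the same batch. If it matters, they should attach less often than the fresh controls.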